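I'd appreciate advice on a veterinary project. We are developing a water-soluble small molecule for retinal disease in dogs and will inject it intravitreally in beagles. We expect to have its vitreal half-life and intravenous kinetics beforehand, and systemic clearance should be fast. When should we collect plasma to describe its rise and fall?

Allow for a late peak even with fast clearance. In rabbits and minipigs, another hydrophilic small molecule, THR-687, peaks at around 12–24 hours, although direct vitreous-to-blood modeling says two. Other labs and drugs give different results, including early peaks, so let a one-dose beagle pilot decide.

Beforehand, calculate k1 = ln(2)/vitreal half-life and let the vitreal amount follow dA/dt = −k1·A, starting at the total dose. Simulate your intravenous model once with k1·A as its input. Repeat with k2·B as the input, where the transit amount B starts at zero and obeys dB/dt = k1·A − k2·B. Vary k2 widely, including values within threefold of k1.

Collect pilot plasma frequently from the first hour until about three vitreal half-lives, with a few samples out to six. Add earlier draws if the first is highest.

If direct input reproduces the rise, peak and tail, use it to schedule the main study. If the dogs peak clearly later, fit their own k2, confirm the shape and shift your draws to cover that later peak.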